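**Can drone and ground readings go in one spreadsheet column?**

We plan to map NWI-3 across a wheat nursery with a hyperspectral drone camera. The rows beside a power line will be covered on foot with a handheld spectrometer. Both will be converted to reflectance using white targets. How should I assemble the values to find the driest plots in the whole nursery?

**Best answer:** First read some wet and dry plots by hand as the drone images them. Even two optical configurations of one spectrometer model give offset wheat NWI-3. That is only reported in passing, and a camera pairing needs its own check. Don't count on white targets to prevent a falsely dry strip.

Subtract the paired values. If the differences are negligible for your purpose, merge. If they are systematic and matter, try removing the mean difference and verify that on other plots before merging. If pairs are unavailable or disagree widely and erratically, rank each instrument's plots separately.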